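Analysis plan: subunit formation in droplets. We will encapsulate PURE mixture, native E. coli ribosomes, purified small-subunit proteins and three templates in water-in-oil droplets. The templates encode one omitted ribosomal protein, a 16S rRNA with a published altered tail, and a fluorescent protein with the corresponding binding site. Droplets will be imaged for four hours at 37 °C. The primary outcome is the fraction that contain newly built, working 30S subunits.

Test the reporter against native ribosomes in our own droplets before scoring any as positive. A threshold based on empty droplets would count native translation as assembly. Published orthogonal Shine–Dalgarno (SD) sequences behave inconsistently across labs, so we should expect anything from silence to about 10% of normal expression, enough to rival weak new subunits.

1. Prepare separate populations containing native or engineered subunits, each with the candidate or a normal reporter. Include blanks lacking 16S.
2. From size-matched droplets, calculate leak = native candidate signal / native normal signal, and discrimination = engineered candidate signal / native candidate signal.
3. Retain the pair if leak is low and discrimination high. We require only that native ribosomes ignore the reporter, whatever else new subunits translate.
4. Otherwise, try the complements of the standard strong SD and native anti-SD, with antiparallel pairing, unchanged spacing and added bS1. Leak may fall to background, near 2%, which we will verify by repeating steps 1 and 2.
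5. Confirm that complete droplets lacking only the 16S template sit at background, and set the threshold from them.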